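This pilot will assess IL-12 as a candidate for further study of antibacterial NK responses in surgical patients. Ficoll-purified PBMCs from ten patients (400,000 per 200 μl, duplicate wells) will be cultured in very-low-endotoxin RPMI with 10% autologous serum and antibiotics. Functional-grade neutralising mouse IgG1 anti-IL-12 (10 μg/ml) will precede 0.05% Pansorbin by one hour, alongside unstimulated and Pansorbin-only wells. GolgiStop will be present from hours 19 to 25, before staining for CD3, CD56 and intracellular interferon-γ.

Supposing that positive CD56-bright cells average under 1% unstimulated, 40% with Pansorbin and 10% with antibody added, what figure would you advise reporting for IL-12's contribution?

Without an isotype control, it is worth asking whether mouse antibody could lower the response regardless of its target. Pansorbin carries protein A, and monocytes and NK cells have Fc receptors, so the antibody might coat the bacteria or alter their uptake. However, 10% autologous serum supplies roughly 1 mg/ml of human IgG, about a hundred times your antibody concentration, and mouse IgG1 binds protein A weakly at culture pH. Such a small addition is very unlikely to remove three quarters of the response. Functional-grade material also makes azide or endotoxin an implausible explanation, whereas monocyte IL-12 driving interferon-γ in CD56-bright cells is well established.

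The other consideration is what the percentage means. IL-12 acts synergistically with cytokines such as IL-18, and neutralisation may be incomplete, so the remaining response is not necessarily IL-12-independent. That affects the wording rather than your decision.

I would report that IL-12 neutralisation reduced the frequency of interferon-γ-positive CD56-bright NK cells by about 75%, from 40% to 10%, or 30 percentage points. Subtracting background moves this to 77% at most. Describe roughly three quarters of the response as IL-12-dependent under these conditions, which supports taking IL-12 forward. An isotype control can be included in the follow-up, but I would not expect it to change the figure materially.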